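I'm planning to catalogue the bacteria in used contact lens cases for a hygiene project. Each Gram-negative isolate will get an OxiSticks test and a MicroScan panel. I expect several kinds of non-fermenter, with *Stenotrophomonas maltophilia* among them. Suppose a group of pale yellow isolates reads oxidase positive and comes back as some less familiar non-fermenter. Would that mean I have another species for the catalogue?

Most people would rerun the panel, but I would just be feeding the same oxidase entry into the biotype code. That entry alone can misname *S. maltophilia*. It happens with sheep blood agar cultures in LabPro 4.43, so my lens case isolates need checking.

I'll look up the same wells with oxidase negative. If *S. maltophilia* appears, I'll test one fresh culture with OxiSticks and Bactident together. Two negatives will let me use the negative biotype. Otherwise, I'll get an independent identification before the catalogue gains a species.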